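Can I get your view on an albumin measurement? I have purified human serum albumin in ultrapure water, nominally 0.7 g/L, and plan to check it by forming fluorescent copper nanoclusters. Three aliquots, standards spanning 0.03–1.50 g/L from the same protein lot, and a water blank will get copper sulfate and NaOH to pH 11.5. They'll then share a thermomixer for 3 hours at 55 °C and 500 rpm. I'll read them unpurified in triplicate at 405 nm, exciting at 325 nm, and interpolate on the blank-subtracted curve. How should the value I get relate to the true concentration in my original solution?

I'll start with what each ingredient does besides making clusters. Ultrapure water leaves the albumin unbuffered, but it remains soluble. NaOH unfolds it and attacks disulfides, while copper binds the backbone and promotes oxidation, so some emission may come from oxidised residues. Copper complexes can also absorb excitation light, and any copper hydroxide can scatter it. These effects could bend the curve, but a standard at 0.7 g/L experiences them just as my sample does, including any effects of fatty acids or stabilisers in that lot.

The mixer deserves a closer look. Shaking at 500 rpm supplies oxygen and exposes protein to air and plastic, so a different speed could change the fluorescence yield. To bias the result, though, it must treat samples and standards differently. With matching tubes and volumes in one block, I would expect residual differences of a few percent at most. Heating, evaporation from capped tubes and carbon dioxide uptake are similarly shared. Adsorption to tubes and tips might remove roughly a microgram from the 700 micrograms in each millilitre, which is negligible.

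Then I consider reading without purification. The water blank imperfectly represents copper bound to protein, but subtracting the same value from every reading cannot shift the interpolation. Reagent addition dilutes everything equally, provided the volumes match and I express the standards as concentrations before addition.

I therefore expect the value to match the true concentration of the original solution within ordinary assay error, roughly 5–10%, so about 0.7 g/L if it was prepared correctly. It lies comfortably inside the calibrated range and needs no correction for mixing or reagent dilution. Its absolute accuracy rests on the concentration assigned to the standards, which I would make up independently of the solution being checked.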